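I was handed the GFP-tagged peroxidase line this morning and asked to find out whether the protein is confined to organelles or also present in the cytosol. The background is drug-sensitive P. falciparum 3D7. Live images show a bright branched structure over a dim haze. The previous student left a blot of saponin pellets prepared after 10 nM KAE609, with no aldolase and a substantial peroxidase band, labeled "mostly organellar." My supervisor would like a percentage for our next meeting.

I need to redo this at 1 µM KAE609 for 2 h, with vehicle and 100 nM beside it, and take my answer from the top dose. The old 10 nM was presumably scaled from the growth EC50, but stopping growth says little about emptying the cytosol. The blank aldolase lane doesn't settle it either. Another cytosolic enzyme can hang on at 100 nM and only clear at 1 µM, so some of that "organellar" band could be my haze.

I'll synchronize and use trophozoites at 30–34 h in our normal-sodium medium, since stray rings could carry cytosol into the pellet. I'll also test our saponin bottle, which must release aldolase with drug and leave it in place without. If aldolase ever lingers, I'll go back to the smear and the bottle before touching the concentration.

Each tube gets about ten million infected cells. After treatment I'll leave the drug in, add saponin to 0.05%, do two PBS washes and take the pellets up in 2% SDS. Equal parasite equivalents go on the gel. I need antibodies to GFP, aldolase and EXP2, plus soluble mitochondrial and apicoplast markers, because EXP2 would stay even if those organelles leaked.

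My number is GFP/EXP2 after treatment divided by GFP/EXP2 after vehicle. If it drops from 100 nM to 1 µM, I can't assume it has finished dropping, and I'll add doses to look for a plateau. Adjusting for leftover aldolase would be no substitute. The case for 1 µM comes from just one enzyme, so I'd also like a leaderless peroxidase control, which should wash out entirely.

The blot won't tell me what the branched structure is. For that I'll settle unfixed, extracted parasites on poly-lysine with organelle markers and image within about 15 minutes. If the haze has gone, the structure remains and retention has leveled off, I can give my supervisor a percentage.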